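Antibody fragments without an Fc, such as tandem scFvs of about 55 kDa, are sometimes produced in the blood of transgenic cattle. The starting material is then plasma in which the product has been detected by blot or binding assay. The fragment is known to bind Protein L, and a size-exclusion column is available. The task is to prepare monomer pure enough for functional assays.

Protein L is commonly described as not binding bovine immunoglobulin, so capture followed by size exclusion seems sufficient. However, the eluate can contain bovine IgG, probably through sheer abundance, along with albumin–product complexes and a kappa-chain species of about 50 kDa that coelutes with monomer. Because the product lacks an Fc, Protein G can remove IgG while letting product pass.

1. Precipitate the plasma at 50% ammonium sulfate saturation and redissolve the pellet in PBS. This leaves most albumin behind. At 30% saturation, you risk losing over half the product.
2. Capture on Protein L, wash, elute with acid, neutralize and exchange into PBS at pH 7.2.
3. Pass the eluate over Protein G and **keep the flow-through**. Omit this step if your product binds Protein G. Protein A is less suitable because it can bind VH3-family fragments.
4. Measure IgG by ELISA and calculate removal as 1 − (IgG mass after / IgG mass before). Check product recovery too.
5. Separate aggregates, dimer and monomer on Superdex 200. Albumin complexes mainly elute early. Do not count on recombinant Protein G to remove them, since it usually lacks the albumin-binding domain.
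6. Run about 500 ng of each fraction on a silver-stained, nonreducing 8% gel, and compare reduced samples. Disulfide-linked light-chain dimers should fall to about 25 kDa, while product stays near 55 kDa. Confirm product and albumin by blot or ELISA, because nonreduced albumin runs nearby.
7. Pool the cleanest monomer fractions, excluding the dimer shoulder. A symmetrical peak does not prove purity.

If kappa chains persist, test for assay interference with an antigen-negative control. Low-salt running buffer is an unproven remedy. The evidence for this procedure is narrow, so verify purity and recovery with your own construct.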